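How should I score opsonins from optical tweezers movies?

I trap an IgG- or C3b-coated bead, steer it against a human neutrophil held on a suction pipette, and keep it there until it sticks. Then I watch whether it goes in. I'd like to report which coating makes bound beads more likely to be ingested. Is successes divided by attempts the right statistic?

That ratio describes assisted encounters. Pipette delivery can hide C3b's poorer internalization in suspension, and tweezers may too, so check with free mixing and save the movies for mechanics.

Shake cells with Atto647-oligonucleotide beads at matched coating densities, below saturating uptake. Split on ice, adding a complementary quencher strand to one aliquot to silence outside beads. Rank within donors by (Q/U − r)/(1 − r). Q and U are background-corrected cytometry means over all neutrophils, quenched and unquenched respectively, and r is the equivalent ratio for free beads.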